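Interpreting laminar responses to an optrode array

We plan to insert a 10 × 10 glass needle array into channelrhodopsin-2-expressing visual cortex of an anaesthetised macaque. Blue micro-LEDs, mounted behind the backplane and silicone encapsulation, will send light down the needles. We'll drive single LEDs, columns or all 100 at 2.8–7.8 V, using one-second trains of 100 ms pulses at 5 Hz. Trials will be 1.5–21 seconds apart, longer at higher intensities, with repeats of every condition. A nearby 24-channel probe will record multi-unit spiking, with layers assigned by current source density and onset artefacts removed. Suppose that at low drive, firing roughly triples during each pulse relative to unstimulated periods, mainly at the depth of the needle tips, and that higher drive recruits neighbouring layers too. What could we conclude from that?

Let's ask what differs between a pulse and its comparison period, besides channelrhodopsin activation. The LEDs make heat, and warming can alter firing. But they sit behind a backplane and silicone, and heat takes roughly seconds to diffuse a millimetre through such materials. That smooths our 5 Hz pulses into a slow drift, largely shared by stimulated and unstimulated periods, with longer rests helping at high drive.

Would that drift really cancel? It might not do so perfectly, since warmth could change response gain, especially with all 100 LEDs on. But to explain our result, it would have to triple firing at low drive, come and go with each 100 ms pulse, and peak at the tips despite entering from the surface. Light absorbed at the tips does deposit heat locally, but at low drive we'd roughly expect a fraction of a degree, far too little.

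Next we have the spread across layers. Higher drive pushes a larger volume above activation threshold, and it also excites more neurons that project to neighbouring layers. Either could recruit those layers, as could light reaching the dendrites of cells whose bodies lie elsewhere.

So we can conclude that the array drives channelrhodopsin-mediated firing, concentrated near tip depth at low drive, and that increasing drive widens the activated territory. Accumulated heat is not a credible explanation for that pattern. We can't yet say how much of the wider recruitment is direct and how much is synaptic, though onset latencies by layer would help separate them.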